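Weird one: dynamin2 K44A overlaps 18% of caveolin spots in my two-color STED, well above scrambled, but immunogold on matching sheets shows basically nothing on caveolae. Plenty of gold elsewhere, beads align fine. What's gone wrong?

Probably nothing. My bet is that K44A sits on stalled clathrin pits beside caveolae, close enough to overlap in STED. Scrambling destroys that adjacency, so the overlap beats chance. Check whether your gold decorates clathrin near caveolae, then add clathrin as a third color in the same sample and rescore without the caveolin spots within about 150 nm of a pit edge. That cutoff is a rough guide, so vary it. If overlap falls to chance while a cavin1 control stays high, that's your answer.

If it survives, gold may be failing to reach necks hidden beneath the bulbs. Test access with the neck protein EHD2, and try nanogold Fab fragments if that fails too. Also image single-label samples, since good bead alignment doesn't exclude bleed-through or antibody cross-reaction.

Should it remain unclear, correlative STED and platinum replica EM on the same sheet will show what lies under each spot.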